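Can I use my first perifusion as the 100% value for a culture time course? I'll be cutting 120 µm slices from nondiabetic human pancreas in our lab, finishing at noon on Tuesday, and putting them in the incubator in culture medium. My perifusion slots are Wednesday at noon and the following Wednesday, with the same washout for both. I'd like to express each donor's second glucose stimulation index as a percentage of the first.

Yes. This calculation misleads when the reference is measured on the day of cutting, because human slices give a lower index then, which makes later cultures seem better preserved. Your slices will have spent Tuesday noon to Wednesday noon in culture, so they already get the 24-hour rest that deals with this. There's no need to add another day. Keep both slots, divide each donor's second index by the first and multiply by 100, and include the absolute basal and stimulated insulin values when you write it up.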